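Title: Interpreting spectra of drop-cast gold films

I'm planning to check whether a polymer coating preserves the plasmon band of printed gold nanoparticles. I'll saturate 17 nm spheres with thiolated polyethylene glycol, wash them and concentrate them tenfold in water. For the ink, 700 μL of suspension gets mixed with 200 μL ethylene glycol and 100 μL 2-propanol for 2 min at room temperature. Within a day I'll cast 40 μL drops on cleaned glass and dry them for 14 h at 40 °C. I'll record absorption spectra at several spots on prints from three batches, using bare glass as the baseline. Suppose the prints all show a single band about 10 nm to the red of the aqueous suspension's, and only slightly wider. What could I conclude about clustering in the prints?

You could conclude that the prints contain little clustering close enough to couple the gold cores strongly, and that the coating has largely preserved the plasmon band.

When 17 nm gold spheres touch or come within a few nanometres of each other, they give marked broadening and a shoulder or second band, often at 600 nm or beyond. A single, only slightly wider band across spots and batches argues against much of that. A shift of about 10 nm is reasonable for replacing water, with a refractive index of 1.33, with polymer, glass and any residual glycol, at roughly 1.43–1.5. Weak coupling between neighbours may also contribute. The particles could still be packed side by side with their polymer shells holding the cores apart, since the spectrum reports on core separation.

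Could the alcohols have changed the band before printing? They raise the liquid's refractive index by only about 0.03, which would give a shift of roughly 1–3 nm, and that environment is replaced on drying. They are also unlikely to clump particles saturated with polyethylene glycol, which stays well solvated in this mostly aqueous mixture. Any lasting aggregation in the ink would have carried through to the prints as the broadening or shoulder that you do not see. The aqueous suspension is therefore a suitable reference, and the coating has kept the cores apart through both mixing and drying.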